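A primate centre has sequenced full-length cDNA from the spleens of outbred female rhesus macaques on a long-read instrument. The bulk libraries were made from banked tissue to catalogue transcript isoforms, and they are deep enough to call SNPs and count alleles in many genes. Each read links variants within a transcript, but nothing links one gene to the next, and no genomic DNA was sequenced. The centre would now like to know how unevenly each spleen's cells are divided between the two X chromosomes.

Suppose a fraction p of cells use one X. At a fully inactivated heterozygous gene, the expected reference fraction r is p or 1 − p, depending on which chromosome carries the reference allele. Folding to x = max(r, 1 − r) removes that ambiguity. With roughly normal noise, x has density Normal(x; μ, σ) + Normal(x; 1 − μ, σ), where μ = max(p, 1 − p).

Reading μ backwards as a cell fraction assumes that nothing else unbalances alleles. Let a share c of a gene's transcripts come from a homozygous second animal. A balanced site then shows

x = (1 − c)/2 + c = 0.5 + c/2.

An equal mixture thus gives 0.75 without skew, whatever the read length. Such sites occur along the whole chromosome, and deeper sequencing only tightens the misleading estimate. Mixing is a plausible, unproven explanation for the global imbalance in some real libraries.

However, this equation applies to any chromosome, whereas inactivation affects only the X. Autosomes can therefore separate the two, which gives the procedure.

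1. Suppress site errors by correcting mapping bias, demanding ten reads per allele, choosing each gene's deepest SNP and removing sites with a cross-sample mean r outside 0.40–0.60.

2. Delete pseudoautosomal and escape regions, which violate the model. Flag megabase bins averaging below about 0.65 in animals provisionally at or above 0.70, relaxing both downward if skew is scarce.

3. Obtain μ, bounded by 0.5 and 1, by maximum likelihood from at least ten SNPs.

4. Apply identical calling, SNP filtering and fitting to the two autosomes best matching the X in size. Verify the usual 0.50–0.60 baseline on this instrument, since it is empirical.

5. Reject any spleen where either autosome gives 0.60 or more. On pairwise plots, three elevated chromosomes imply a global effect, while one elevated autosome suggests another effect that the X might share.

For the remaining spleens, μ approximates the majority cell fraction, without parental identity and barring X-specific artifacts. Below 0.60 it is barely separable from balance. As it approaches 1, heterozygous sites vanish from the RNA calls, so DNA becomes necessary.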